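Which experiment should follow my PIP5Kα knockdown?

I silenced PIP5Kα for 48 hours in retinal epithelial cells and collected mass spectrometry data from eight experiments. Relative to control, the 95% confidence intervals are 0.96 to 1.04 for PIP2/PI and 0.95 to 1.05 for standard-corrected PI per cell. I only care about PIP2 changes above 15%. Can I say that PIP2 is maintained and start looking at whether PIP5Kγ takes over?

Best answer: Yes, keep the ratio and blot for PIP5Kγ. A flat PIP2/PI can hide depletion when PI falls too, as it can after knocking down α and γ together. Your PI per cell is within 5% of control, so that problem is absent. Multiplying the limits of your two intervals puts PIP2 per cell at roughly 0.91 to 1.09, comfortably inside your margin. Switching to protein normalization would probably just add noise. PIP5Kγ can rise by about half after α knockdown, so keep your blot in its linear range.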